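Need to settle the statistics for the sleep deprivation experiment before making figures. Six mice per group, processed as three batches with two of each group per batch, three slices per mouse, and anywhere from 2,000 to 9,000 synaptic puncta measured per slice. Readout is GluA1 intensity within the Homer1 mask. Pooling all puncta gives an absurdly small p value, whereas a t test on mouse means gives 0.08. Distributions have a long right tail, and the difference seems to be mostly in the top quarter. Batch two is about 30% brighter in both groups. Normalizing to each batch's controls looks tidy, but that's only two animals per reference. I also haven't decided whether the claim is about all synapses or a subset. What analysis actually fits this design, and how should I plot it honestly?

Use the mouse as the unit and batch as a block. Log transform intensities, average within each slice and then each mouse, and fit group plus batch to those twelve values. Report the group effect as a ratio with its 95% confidence interval. This handles the brighter batch without noisy two animal references and may improve precision. Pooling puncta is pseudoreplication, while a mixed model with slices nested within mice should broadly agree with the simpler analysis.

Keep the overall shift as primary. Because you noticed the upper quarter after looking, label that analysis exploratory. Calculate each mouse's 90th percentile minus its median on the log scale and fit the same model. This tests whether the bright end changes disproportionately, since uniform scaling also produces the largest raw differences in the tail. Check Homer1 area too, because larger synapses contain more GluA1. A firm subset claim needs a new cohort with the measure chosen beforehand.

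For a robustness check, permute mouse labels within batches. There are only 216 arrangements, so the smallest two sided p is about 0.009.

Plot twelve mouse points, with symbols for batch, beside the effect estimate and interval. Add cumulative distributions for each mouse and the group ratio across quantiles. If the interval includes one, say which effect sizes remain plausible.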